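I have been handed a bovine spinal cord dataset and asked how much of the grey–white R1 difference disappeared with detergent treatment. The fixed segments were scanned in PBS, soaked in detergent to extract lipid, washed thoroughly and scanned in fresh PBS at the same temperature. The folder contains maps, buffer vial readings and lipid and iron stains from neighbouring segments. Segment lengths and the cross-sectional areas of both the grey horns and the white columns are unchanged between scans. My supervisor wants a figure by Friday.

Most people would start by dividing the final contrast by the initial contrast, and I think that is right here. I would distrust the ratio if the tissue had expanded, as hydrogel-embedded brain can during SDS clearing, sometimes tripling in volume. Water would then be thinning out whatever survived extraction, and I would want a further scan after shrinking the sample in 47.5% thiodiethanol. But unchanged lengths and areas mean that both compartments of these cords have kept their volumes. I have no swelling to reverse.

I will place matching regions in the horns and columns, away from their edges, and check that the vial readings agree. For each segment, I will subtract grey R1 from white R1 to get C, then calculate 1 − C(treated)/C(baseline).

Friday's figure will show those values and their spread, labelled as contrast lost with treatment. Before saying how much was due to lipid, I will look through the stains for incomplete extraction in the columns and for any loss of iron.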